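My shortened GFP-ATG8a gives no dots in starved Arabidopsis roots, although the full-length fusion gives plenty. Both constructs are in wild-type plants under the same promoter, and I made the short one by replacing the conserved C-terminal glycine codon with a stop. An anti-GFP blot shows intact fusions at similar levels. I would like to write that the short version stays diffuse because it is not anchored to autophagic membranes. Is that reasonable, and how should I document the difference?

Yes, that reading is sound. Lost dots become misleading when a protein can still attach to membranes but those membranes fail to develop into visible structures. In plants lacking ATG13, for instance, ATG8 can look diffuse while being lipidated and membrane-bound. With an unexplained drug or mutation, you would therefore fractionate matching tissue and measure early-protein association and lipidation separately before naming the affected step.

Your stop codon settles the matter. That glycine is the residue through which ATG8 is joined to phosphatidylethanolamine. Your short fusion lacks it, so there can be no hidden pool of lipid-anchored reporter. A standard imaging comparison will do.

1. Grow both genotypes together, preferably using several independent lines with comparable, moderate expression. Strong overexpression can produce aggregates that resemble autophagic puncta.
2. Transfer seedlings of each line to either complete or starvation medium for the same length of time. Stagger the transfers so that waiting for the microscope does not lengthen the treatment.
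3. Image the same root zone with fixed laser power, gain and stack depth, avoiding saturated pixels.
4. Conceal the sample names and count puncta using one size and intensity threshold throughout. Divide each count by the area examined.
5. Average the fields within each root, and compare the starvation response of the two constructs across independent experiments.
6. Present representative images alongside the counts and your existing blot, which shows that the missing dots are not explained by missing or cleaved protein.

Keep the conclusion about the reporter itself. These plants still have their own ATG8 proteins, so its diffuse appearance does not mean that their autophagy is blocked. You can write that the fusion lacks the glycine required for lipid anchoring and accordingly fails to label starvation-induced puncta.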